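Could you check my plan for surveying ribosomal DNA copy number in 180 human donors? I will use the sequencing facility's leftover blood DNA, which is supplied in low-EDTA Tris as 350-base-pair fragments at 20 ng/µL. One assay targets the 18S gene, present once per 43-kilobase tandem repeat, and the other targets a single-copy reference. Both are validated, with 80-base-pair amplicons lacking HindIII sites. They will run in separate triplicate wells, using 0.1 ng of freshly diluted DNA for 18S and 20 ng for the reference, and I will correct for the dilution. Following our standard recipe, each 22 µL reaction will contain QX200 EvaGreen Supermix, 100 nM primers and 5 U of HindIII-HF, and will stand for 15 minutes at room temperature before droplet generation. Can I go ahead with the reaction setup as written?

The ingredient we might question is HindIII. Its usual job is to separate tandem repeats so that they enter droplets independently. Our DNA is already in 350-base-pair pieces, far shorter than the 43-kilobase repeat, so that job is done. Could the redundant enzyme do harm?

Neither amplicon contains a site, and off-target cutting by 5 U of a high-fidelity enzyme in 15 minutes should be negligible. From a 20 U/µL stock, we add 5/20 = 0.25 µL, giving 0.25 × 50%/22, or about 0.6% glycerol, which is compatible with droplet formation. The polymerase is hot-start, so the wait should not generate primer products, and the low-EDTA buffer will barely affect magnesium.

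Could fragmentation distort the ratio? Breaks will interrupt roughly 79/350, or 23%, of targets. However, both amplicons are the same length and come from the same sample, so we expect that loss to largely cancel.

Then we should check loading. At 3.3 pg per haploid genome, the reference well receives 20,000/3.3, or about 6,060 copies, of which 6,060 × 0.77, or about 4,700, are amplifiable. The 18S well receives 100/3.3, or about 30 genomes. Assuming 200 repeats each, we get 30 × 200 × 0.77, or about 4,600 targets. The reaction corresponds to 22,000/0.85, or about 26,000 droplets of 0.85 nL, so both assays sit near 4,700/26,000 = 0.18 copies per droplet. That leaves ample room for severalfold differences between donors.

Might EvaGreen binding to the input DNA obscure the positives? At 20 ng, the background should be modest, and each assay has its own wells and threshold. Loss of dilute DNA to plastic would affect 18S selectively, but we are already limiting that by diluting freshly.

None of these gives us a reason to change the recipe. We can go ahead as written, with high confidence of getting well-resolved counts for both targets.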